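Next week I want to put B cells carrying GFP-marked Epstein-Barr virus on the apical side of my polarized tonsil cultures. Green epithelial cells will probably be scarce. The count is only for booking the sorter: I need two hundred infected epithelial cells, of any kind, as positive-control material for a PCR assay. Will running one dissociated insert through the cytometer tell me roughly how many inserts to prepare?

I would need confocal side views if I were claiming entry into the polarized sheet, because rare positives in this system can sit on top of a sealed monolayer, and flow cannot tell them from cells within it. But my PCR control only needs infected epithelial cells. One from above the sheet serves equally well, whether it started there or was pushed out. So I'll count live, GFP-positive cells by flow, excluding the B cells with CD45. Then I'll divide two hundred by the yield per insert, add spares for sorting losses and book the sorter.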